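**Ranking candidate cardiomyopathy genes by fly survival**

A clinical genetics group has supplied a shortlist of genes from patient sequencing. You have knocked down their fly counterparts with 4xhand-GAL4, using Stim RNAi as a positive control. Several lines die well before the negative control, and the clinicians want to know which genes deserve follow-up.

Inspect the wings before ranking. This driver can damage them, probably because hand is active in wing hearts, so early death may be partly noncardiac. For Stim and Orai, expect a deficit inflated around 2.5-fold. The factor for other genes is unknown.

If any line has blisters or tears, repeat with both wings cut off all flies, including controls, on the day they emerge. Rank by wingless control median minus wingless knockdown median. Winged siblings will show each gene's inflation. Verify leading candidates with tinC-GAL4, since it spares the wings.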